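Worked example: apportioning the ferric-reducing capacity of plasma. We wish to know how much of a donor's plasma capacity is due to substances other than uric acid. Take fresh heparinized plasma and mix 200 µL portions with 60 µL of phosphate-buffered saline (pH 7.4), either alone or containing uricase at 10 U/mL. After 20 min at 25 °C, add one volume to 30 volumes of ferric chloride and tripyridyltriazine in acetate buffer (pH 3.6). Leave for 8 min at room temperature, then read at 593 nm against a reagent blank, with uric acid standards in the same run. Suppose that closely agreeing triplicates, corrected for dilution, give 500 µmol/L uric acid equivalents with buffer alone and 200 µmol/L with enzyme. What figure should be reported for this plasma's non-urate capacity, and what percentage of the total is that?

Uricase removes urate, so the signal that survives should represent everything else. The enzyme has ample time, since each tube contains 0.6 U against roughly 0.06 µmol of urate.

The reaction also makes one hydrogen peroxide per urate, about 230 µmol/L in the incubation if it all accumulated. Could this consume ascorbate and make the remainder look too small? That would require the peroxide to persist and react quickly. However, fresh plasma contains some catalase and peroxidase activity, which removes peroxide over minutes. Its direct reaction with ascorbate is slow, and the iron and copper that would accelerate it are tightly bound to plasma proteins. Any loss in 20 minutes should therefore be small beside the 200 µmol/L remaining.

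Both readings are already corrected for dilution. Urate accounts for 500 − 200 = 300 µmol/L, and the fraction remaining is 200/500 = 0.40.

**The non-urate capacity is 200 µmol/L uric acid equivalents, or 40% of the total.**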